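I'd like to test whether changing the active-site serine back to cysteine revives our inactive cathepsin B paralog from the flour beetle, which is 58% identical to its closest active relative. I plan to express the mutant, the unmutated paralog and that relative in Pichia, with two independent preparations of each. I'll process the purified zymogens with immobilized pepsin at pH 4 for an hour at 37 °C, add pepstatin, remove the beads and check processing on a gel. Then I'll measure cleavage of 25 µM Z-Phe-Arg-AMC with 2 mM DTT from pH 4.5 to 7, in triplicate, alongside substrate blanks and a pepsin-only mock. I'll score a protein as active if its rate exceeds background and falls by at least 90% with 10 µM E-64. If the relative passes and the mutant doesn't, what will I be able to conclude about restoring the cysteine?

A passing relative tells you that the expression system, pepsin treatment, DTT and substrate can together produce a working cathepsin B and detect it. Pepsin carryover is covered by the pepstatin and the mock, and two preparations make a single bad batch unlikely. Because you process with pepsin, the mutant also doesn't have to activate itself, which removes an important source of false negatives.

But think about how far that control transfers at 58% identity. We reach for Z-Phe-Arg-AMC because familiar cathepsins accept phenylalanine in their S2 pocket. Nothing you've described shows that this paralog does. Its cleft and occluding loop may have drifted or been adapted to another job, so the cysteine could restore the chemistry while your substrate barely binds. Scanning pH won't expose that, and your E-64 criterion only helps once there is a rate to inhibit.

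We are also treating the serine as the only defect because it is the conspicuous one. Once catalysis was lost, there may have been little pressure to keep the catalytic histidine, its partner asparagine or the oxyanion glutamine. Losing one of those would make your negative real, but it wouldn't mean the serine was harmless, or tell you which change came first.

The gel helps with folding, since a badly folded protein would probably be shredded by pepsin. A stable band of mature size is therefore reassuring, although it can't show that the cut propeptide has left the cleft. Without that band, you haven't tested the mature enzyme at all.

A weak or missing band could even be a consequence of success, because a revived protease has an hour at 37 °C in which to digest itself. And what if it survives and gives a rate? Your rule still rejects it unless E-64 removes 90%, yet a cleft that has drifted enough to change substrate preference could also bind that inhibitor poorly. As designed, then, a failing mutant would not tell you that the cysteine is insufficient.

Drop the E-64 requirement and let the serine version decide specificity, since it should share any yeast contaminant. Choose the processing time from a room temperature time course, sampled densely in the first minutes, and measure cleavage as soon as each sample is stopped. Activity that appears with processing in both mutant preparations, while the mock and the intact, processed parent remain at background, supports revival even if E-64 barely touches it. If the whole time course is blank, further defects and an unsuitable substrate both remain possible.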